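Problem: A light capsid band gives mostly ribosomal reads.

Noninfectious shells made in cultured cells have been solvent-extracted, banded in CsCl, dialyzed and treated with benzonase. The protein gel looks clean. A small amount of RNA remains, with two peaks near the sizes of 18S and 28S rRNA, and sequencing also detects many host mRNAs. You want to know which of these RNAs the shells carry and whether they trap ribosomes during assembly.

Possible cause: Cellular RNA can come through extraction, banding and digestion without any capsid. Neither nuclease resistance nor textbook density establishes packaging, and the emptier the shells, the more this background matters.

Remedy: Judge every transcript against a capsid-free preparation taken from the same gradient position. The first two steps matter most.

1. Purify equal numbers of producing and mock-treated cells side by side, preferably on three independent occasions.
2. Line up the tubes and draw a mock fraction level with each band, however clear it looks. Background changes with density. Buffer and whole-cell RNA cannot represent it.
3. Keep dialysis, digestion, extraction and sequencing identical. Note actual yields, since rescaled traces exaggerate small peaks.
4. Compare counts in edgeR. Band counts per million (CPM) over mock CPM approximates enrichment. Begin with an eightfold minimum, Benjamini–Hochberg adjusted p under 0.01, CPM over 1 in two or more samples, and mean band log2 CPM over 0.5. Tighten these if mocks yield hits against each other.
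5. Assay rRNA and candidates by RT-qPCR from equal fraction volumes, because matching proportions can hide different amounts.
6. Before claiming selectivity, sequence total RNA from both cultures to check abundance and induction.
7. Inspect both fractions for cellular complexes by electron microscopy. Classify at least 100 particles per preparation as full, empty or indeterminate, since rare full ones can contribute heavily. Reband and remeasure RNA per unit of capsid protein. A steep drop points to carryover.
8. Digest intact and disrupted samples to see whether candidates become sensitive on opening. Include the mock, where disruption may also expose RNA.

Interpretation: Describe unenriched rRNA as indistinguishable from background. This leaves nonselective capture possible but gives no support for trapped ribosomes. Evidence about this background is limited and its carrier is unidentified, so remeasure it whenever cells or purification change.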